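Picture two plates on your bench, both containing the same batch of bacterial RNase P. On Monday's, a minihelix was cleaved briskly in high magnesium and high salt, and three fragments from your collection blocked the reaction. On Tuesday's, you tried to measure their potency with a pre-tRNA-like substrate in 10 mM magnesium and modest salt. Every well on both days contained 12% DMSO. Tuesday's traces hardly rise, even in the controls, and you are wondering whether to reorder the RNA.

Flat controls like these can arise when the screening solvent follows you into a less tolerant reaction. Monday's conditions can permit 30% DMSO, while Tuesday's may permit just 2% or so. Fresh RNA would not cure that.

The threshold varies, so run Tuesday's reaction with no DMSO and with increasing amounts up to 12%. If omitting it restores cleavage, stay within the range that preserves the full initial rate. Should your fragments need more, make new stocks from solid in PEG 200, trying 10% final once you have verified solubility and enzyme activity.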